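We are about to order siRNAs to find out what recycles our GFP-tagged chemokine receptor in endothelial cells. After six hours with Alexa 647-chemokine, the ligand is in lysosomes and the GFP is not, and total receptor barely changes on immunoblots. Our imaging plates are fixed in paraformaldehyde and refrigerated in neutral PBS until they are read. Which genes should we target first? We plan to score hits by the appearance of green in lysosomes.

Hold the order until you know that the receptor really avoids lysosomes. GFP is quenched by acid, and neither fixative nor storage in PBS ensures that a lysosomal pool becomes visible. Delivery can also occur with little net loss on a blot. You could be screening for a diversion that already happens, using a readout unable to see it.

Run a pilot with untransfected and ligand-free controls. Pulse fixable dextran for one hour, chase for six, carry out the uptake and fix for 15 minutes in 4% paraformaldehyde. Permeabilize half the wells with 0.25 mg/mL saponin in neutral PBS at room temperature for 20 minutes. Read all wells identically in neutral buffer, comparing GFP above background in dextran-positive compartments. This check matters because unmasking has only limited support, and residual acidity is merely its suspected cause.

If green emerges, redesign the screen around changes in delivery, and permeabilize every plate. If anti-receptor staining and lysosomal protease inhibitors also reveal nothing, recycling becomes a reasonable hypothesis, and RAB4A, RAB11A and VPS35 are sensible first targets.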